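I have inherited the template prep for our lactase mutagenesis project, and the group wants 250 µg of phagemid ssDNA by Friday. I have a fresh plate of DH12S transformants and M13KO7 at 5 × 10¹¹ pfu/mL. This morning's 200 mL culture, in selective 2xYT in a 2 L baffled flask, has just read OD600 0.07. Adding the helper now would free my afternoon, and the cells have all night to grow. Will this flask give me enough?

Rushing the infection would leave me with several-fold less DNA, however thick the culture looked tomorrow. I would be counting daughter cells as producers, when yield in this system follows the number infected at the outset. Extra phage cannot replace missing cells. Nor can I expand the culture afterward, because dilution can wipe out the yield.

So I will wait for OD600 0.6, where the benefit levels off. At four phage per cell, I need 4 × 0.6 × 8 × 10⁸ × 200, or about 3.8 × 10¹¹ pfu, which is 0.77 mL of stock. The flask will rest at 37 °C for 30 minutes, shake for 90, receive kanamycin to 75 µg/mL, and shake overnight at that volume. If it does well, it could supply over 300 µg.

Tomorrow I will digest the particles from 1 mL with SDS and proteinase K and look for a strong gel band before starting PEG precipitation, lysis and anion exchange. Not every lab sees this density effect, so I will also infect a small sample now, at the same phage-to-cell ratio, and run it alongside.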